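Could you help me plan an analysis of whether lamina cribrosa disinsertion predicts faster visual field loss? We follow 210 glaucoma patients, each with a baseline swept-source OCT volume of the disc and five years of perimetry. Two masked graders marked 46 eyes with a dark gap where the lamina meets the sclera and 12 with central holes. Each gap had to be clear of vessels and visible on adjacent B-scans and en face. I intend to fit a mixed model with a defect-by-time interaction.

The model is reasonable, but verify the 46 marginal gaps first, because they define your predictor. Conventional OCT detects only light matching the polarization of its reference beam. Birefringent scleral collagen alters that polarization, so an intact insertion can show a nearly vertical dark band. The band needs no vessel, survives averaging, and can satisfy all your grading criteria.

1. Ask whether your scanner has polarization-diversity detection, which records two orthogonal channels. Being swept-source does not guarantee it. If the graded images were already polarization-independent, proceed to your model. Otherwise, obtain dense two-channel volumes of the flagged eyes.
2. With reference powers balanced, use the complex signals to reconstruct |E1 + E2|², which mimics conventional OCT, and |E1|² + |E2|², which is polarization-independent.
3. Where shadows hide the lamina, convert both to attenuation images with μ = ln(1 + I/S)/(2Δ). Here I is linear pixel intensity, S is the summed intensity beneath it, and Δ is axial pixel spacing. This conversion does not remove birefringence artifacts.
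4. Find each original gap in the conventional-style image first, so that a mismatched slice cannot pass for a vanished gap.
5. Open the identical polarization-independent slice. Recode gaps that fill in as artifacts, and retain those that persist without shadowing. Check both en face views too.

A gap that persists today was not necessarily structural five years ago, so report the rescan dates.

If rescanning is impossible, name the device and describe the gaps as suspected defects for which birefringence artifact could not be excluded. Model them separately from central holes, then refit with varying numbers of marginal gaps recoded as intact to see whether the interaction holds. Most will probably be real, but the evidence is too thin to supply a correction factor.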